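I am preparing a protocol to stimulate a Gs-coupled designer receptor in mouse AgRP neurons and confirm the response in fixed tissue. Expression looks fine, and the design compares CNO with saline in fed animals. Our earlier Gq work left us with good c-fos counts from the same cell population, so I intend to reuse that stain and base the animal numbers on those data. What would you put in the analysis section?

Make phosphorylated CREB (pCREB) your primary endpoint, scored per mouse as the percentage of reporter-labelled cells that are positive. In AgRP neurons, Gq induces c-fos without detectably raising pCREB, whereas Gs can raise pCREB and prolong feeding for days with c-fos apparently unchanged. Your old counts could therefore overpredict the effect by tens of percentage points.

Pilot both stains two hours after dosing, since the evidence covers few conditions. From the pCREB difference Δ and between-mouse standard deviation σ, plan 16(σ/Δ)² + 1 animals per group for 80% power.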